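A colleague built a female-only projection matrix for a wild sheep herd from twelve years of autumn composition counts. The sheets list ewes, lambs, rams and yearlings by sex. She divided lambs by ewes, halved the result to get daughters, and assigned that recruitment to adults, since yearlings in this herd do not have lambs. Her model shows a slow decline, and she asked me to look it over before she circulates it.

These counts come from quick judgments of distant animals, and yearlings of either sex often get written down as ewes. The share is unknown and changes between surveys, so having yearling columns does not make her ewe column clean. She has probably applied a diluted ratio to breeders alone, which can remove a few percentage points of annual growth and might explain the decline.

I recommended two changes that belong together. First, recompute each year's ratio as R = lambs / (ewes + all male, female and unclassified yearlings). Confusing those classes cannot alter their sum. Second, calculate female lambs as 0.5 × R × (A + 2Y), using modeled adult females A and yearling females Y at the same census as the lambs. Yearlings enter twice to stand in for the males her model omits, even though they do not breed.

She can test this on an imaginary herd with 90 adult ewes, 15 yearlings of each sex and 48 lambs. R is 0.40, so adults alone yield 18 daughters, while the full formula returns all 24. Doubling assumes that surveys encounter both yearling sexes equally.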